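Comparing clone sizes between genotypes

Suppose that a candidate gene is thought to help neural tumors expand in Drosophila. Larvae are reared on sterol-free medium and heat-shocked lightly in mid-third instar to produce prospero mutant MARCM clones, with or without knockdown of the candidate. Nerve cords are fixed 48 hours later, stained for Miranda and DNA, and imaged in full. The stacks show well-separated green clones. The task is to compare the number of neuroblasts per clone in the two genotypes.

Use GFP to outline each clone, and count the Miranda-positive cells inside that outline. Follow nuclei through adjacent optical sections so that none is counted twice. Score with the genotypes concealed, and keep imaging settings constant. Because clones in one larva share an environment, average their counts within each animal and compare genotypes with animals as the replicates. Report the ratio of the group means with its confidence interval.

This procedure assumes that the members of a clone still display its marker. That assumption fails when late-induced prospero clones spend about a week in larvae that cannot pupariate. Their neuroblasts enter a quiescent-like state, and many lose GFP although Miranda remains. Such specimens need their tumor boundaries drawn from Miranda.

The diet and induction stage here are the same, but the tissue was fixed after only two days. These clones are young and still expanding, and the prolonged arrest associated with fading has not set in. The green outline is therefore an appropriate boundary, and the counts can be analyzed without adjustment.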